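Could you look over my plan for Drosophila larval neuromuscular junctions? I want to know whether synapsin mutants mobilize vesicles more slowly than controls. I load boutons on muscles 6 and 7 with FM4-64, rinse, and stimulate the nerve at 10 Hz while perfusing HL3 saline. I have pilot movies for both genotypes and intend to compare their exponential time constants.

First make sure that fusion actually unloads the dye. Perfusion cannot remove FM4-64 that is still in the membrane, so vesicles may be retrieved with label aboard. Your time constants would then mix mobilization with dye escape.

Add about 1 mM Captisol, a β-cyclodextrin scavenger, to the rinse, and keep it flowing with a glutamate receptor blocker suitable for fly muscle throughout baseline and nerve stimulation. A rinse alone misses dye exposed during the train.

This approach comes from hippocampal cultures, and experience elsewhere is mixed, so test it in both genotypes. Compare FM4-64 alone, FM4-64 with Captisol, and FM2-10 with Captisol. FM2-10 dissociates about thirty times faster. If it still destains faster, improve clearance before comparing the flies.

End each run with exhaustive stimulation, subtract the residual signal and normalize to baseline. Divide each time window's rate of loss by its starting fluorescence, and fit one exponential only if that value stays steady. Keep the pilot rates separate, since they were measured without scavenger.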